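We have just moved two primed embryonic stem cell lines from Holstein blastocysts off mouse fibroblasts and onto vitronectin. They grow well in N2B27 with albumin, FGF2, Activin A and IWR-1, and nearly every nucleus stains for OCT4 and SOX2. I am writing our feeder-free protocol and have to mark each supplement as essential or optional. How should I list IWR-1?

It is probably optional in the short term. Bovine cells need it on feeders, apparently to counter feeder WNT, but in your system expect OCT4 and SOX2 to persist without it for at least four passages. Labs report mixed results, so check both lines. Grow them for four to five passages with 2.5 µM IWR-1, 3 µM of the WNT activator CHIR99021, both or neither, then stain. Only CHIR99021 alone should erase the markers. Run withdrawal on feeders as a positive control. Keep IWR-1 if the untreated arm fades, and verify long-term stability, karyotype and differentiation before dropping it permanently.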